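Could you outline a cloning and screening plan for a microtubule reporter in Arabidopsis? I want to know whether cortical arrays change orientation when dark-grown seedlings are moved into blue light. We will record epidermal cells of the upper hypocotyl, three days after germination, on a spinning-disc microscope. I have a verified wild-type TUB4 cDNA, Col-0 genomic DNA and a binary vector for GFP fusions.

Use the wild-type cDNA you already have. The choice depends on which organ you image. Wild-type GFP-TUB4 incorporates poorly in roots, where it stays in the cytosol, and root work calls for replacing Thr166 with alanine. Your recordings are from the upper hypocotyl, which is shoot tissue, and the ordinary fusion labels shoot microtubules. You therefore need no mutagenesis.

1. Amplify about 1.5 kb upstream of the TUB4 start codon from your genomic DNA. Use this as the promoter, because GFP-TUB4 driven by 35S reduces seedling growth and survival.

2. Place GFP in frame at the N-terminus of the full-length coding sequence. A standard fusion vector will do, without introns or a special linker. Sequence the finished construct and transform Col-0.

3. Recover about ten independent lines and grow them in darkness as you will for the experiment. Inspect the upper hypocotyl epidermis at three days, and keep lines that show distinct filaments against a faint cytosolic background.

4. Score the labelling by drawing a line across each cell and dividing the number of filaments that cross it by its length. Confirm that the GFP intensity peaks coincide with a second microtubule label, such as anti-tubulin staining.

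5. Grow the best lines beside untransformed Col-0. Compare hypocotyl length, root elongation, skewing and twisting of cell files, since some microtubule markers cause helical growth. Discard lines that differ.

6. Record the arrays before and after the blue-light treatment, and measure filament angles relative to the long axis of each cell. The light that excites GFP is itself blue, so keep exposures brief and include seedlings held in darkness until a single final image.

If you later move from orientation to catastrophe or shrinkage rates, compare those values with an independent marker. For the present question, you can start cloning with the materials in your freezer.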